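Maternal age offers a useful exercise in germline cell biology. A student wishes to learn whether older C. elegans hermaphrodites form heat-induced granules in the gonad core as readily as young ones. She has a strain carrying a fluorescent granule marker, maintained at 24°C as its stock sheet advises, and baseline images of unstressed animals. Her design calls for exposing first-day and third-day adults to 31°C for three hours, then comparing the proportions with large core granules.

Both cohorts should instead be reared at 20°C from hatching. Development at 24°C nearly eliminates large core granules even in young adults, so an age difference could be hidden. Oocyte granules and heat-shock reporter induction persist and cannot validate the assay. Should the transgene silence at 20°C, substitute endogenously tagged TIAR-1 or CGH-1 staining. Because support for this temperature effect is narrow, first heat young adults from each rearing temperature, and confirm that the great majority of those grown at 20°C respond before comparing ages.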